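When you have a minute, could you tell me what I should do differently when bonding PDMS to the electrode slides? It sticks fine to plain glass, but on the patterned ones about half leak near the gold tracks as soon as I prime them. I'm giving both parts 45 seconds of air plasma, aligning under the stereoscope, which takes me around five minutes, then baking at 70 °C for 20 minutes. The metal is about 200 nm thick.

Cut the delay between plasma and contact first, ideally to under a minute. PDMS doesn't plasma bond to gold, so the seal relies on it closing over the 200 nm step and gripping the glass on either side, and five minutes in air weakens that grip.

Rehearse the alignment before activation. If you need longer, put a drop of methanol or clean water on the slide straight after plasma, slide the PDMS into position and let it dry in place. Press gently along the tracks, then bake at 80 °C for one to two hours under a light weight. Leave it overnight if possible, and prime slowly.

The other likely cause is lift-off residue. Clean with fresh resist remover, isopropanol and water, dry at 120 °C for ten minutes, and give the slide alone a few minutes of plasma before the usual joint treatment. A peel test on a reject will separate the two: PDMS lifting cleanly from the glass between tracks suggests residue or weak activation, while tearing everywhere except along the metal points to the step or the gold itself. Look for raised lift-off edges too.

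If leaks persist, narrow the tracks where they cross the seal, use metal nearer 100 nm, or clamp the chip. You can often rescue existing chips by dabbing uncured PDMS where the tracks emerge and curing it promptly.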